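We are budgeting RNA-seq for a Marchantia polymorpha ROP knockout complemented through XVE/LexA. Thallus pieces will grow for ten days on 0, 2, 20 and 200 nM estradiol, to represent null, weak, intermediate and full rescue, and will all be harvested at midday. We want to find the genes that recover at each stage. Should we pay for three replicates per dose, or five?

Your groups have biological labels before anyone has matched doses to states. If a response is compressed into an unsampled range, differently labelled groups end up in the same state, and replication only measures that state more precisely.

In the moss Physcomitrium, XVE-driven ROP rescue can go from null to nearly normal below 1 nM, with distinct states a twofold step apart. Other lines need 1 µM for maximal induction. The cause is unknown, so for your liverwort this is only a suspicion. Still, your three induced groups might all be fully rescued, suggesting that every gene recovers at once, or your "full" group might be partial.

Settle it with a pilot before ordering libraries. Grow pieces on 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Should the top plate give more expression or rescue, titrate between 1 nM and 1 µM, then use twofold steps around each transition. Choose by thallus and rhizoid morphology, since RT-qPCR may not separate low doses and expression may never reach the wild-type level. Start your budget at three independent cultures for each of four visibly different states, and go to five if the pilot cultures vary widely.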